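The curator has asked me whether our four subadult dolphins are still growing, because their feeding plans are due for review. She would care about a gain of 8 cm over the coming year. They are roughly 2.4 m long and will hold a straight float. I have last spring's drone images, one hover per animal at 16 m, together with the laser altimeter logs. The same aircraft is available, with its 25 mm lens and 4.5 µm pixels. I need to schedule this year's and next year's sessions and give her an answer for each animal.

Each of these lengths is made by multiplying pixel count by pixel pitch and height, then dividing by focal length. Growth is the difference between two such products, so it inherits two height errors. A laser rated at 0.1 m can effectively be off by 0.3–0.4 m once tilt and poor returns from water are included.

At 16 m, that means about 5 cm of scatter per length and 7 cm per difference. An 8 cm gain would be lost in it. Near 45 m I expect less than half as much scatter, with similar mean accuracy, so height is the first thing to change. Support for those figures is slim, and I will check them on our aircraft.

1. I'll calibrate the lens and photograph a floating 2.4 m target at several heights from 16 to 50 m. Hovers must be separate, since neighbouring frames can share a height error.

2. I'll smooth spurious log entries, correct tilt if the laser is fixed to the frame, and calculate the mean and standard deviation of relative error at each height H.

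3. I'll re-mark images to obtain the pixel error k, then fit CV² = (s/H)² + (kpH/(fL))² + c². CV is that standard deviation, s is effective height error and c is height-independent variation. Pixel pitch p, focal length f and length L go in as metres.

4. I'll fly near √(Lfs/(kp)), within permitted and tested heights. With s = 0.35 m and k = 2, that is 48 m. Fresh flights must confirm bias, spread and visible landmarks.

5. I'll average n hovers per dolphin each year. The standard error of growth is about L × CV × √(2/n), so four hovers at a CV of 1% give just under 2 cm.

The curator will get each gain with an interval of about two standard errors either side. Last spring's single hovers can serve only as a rough baseline.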